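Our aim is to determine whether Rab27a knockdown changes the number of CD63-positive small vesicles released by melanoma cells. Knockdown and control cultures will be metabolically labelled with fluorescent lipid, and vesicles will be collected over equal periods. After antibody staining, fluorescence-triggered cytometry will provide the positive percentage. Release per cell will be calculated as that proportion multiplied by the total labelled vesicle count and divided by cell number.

Stain 1 × 10^7 cytometer-counted vesicles from every culture in 100 µL with 10 µg/mL anti-CD63. With some melanoma vesicles and antibodies, 25 µL lowers the positive percentage about fourfold, and doubled antibody does not significantly restore it. Lower inputs read higher in that small volume, so staining equal shares of each harvest could mask reduced release after knockdown. Any move to 25 µL requires matching percentages at both volumes with our antibody on a split preparation. The primary comparison will use the equal-input, 100 µL measurements.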